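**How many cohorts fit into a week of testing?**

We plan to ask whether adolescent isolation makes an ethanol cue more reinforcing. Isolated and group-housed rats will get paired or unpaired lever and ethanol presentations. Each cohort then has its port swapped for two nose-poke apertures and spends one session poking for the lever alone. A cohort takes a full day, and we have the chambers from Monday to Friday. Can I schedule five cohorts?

**Best answer**

Your arithmetic assumes that an animal's first encounter with a task reveals how much it values the outcome. But it is also investigating the equipment and discovering what its actions do, so a real preference may not yet show. Here both housing groups could poke the two apertures about equally, and you would conclude that isolation has no effect without having measured reinforcement in either.

With ethanol cues, the active preference may appear only in the second and third tests, or not until the fourth, and sometimes only in sign-trackers, the rats that engage the lever during training. That evidence comes from one laboratory, while food cues elsewhere commonly work in one session, so check the timing in your first cohort. Exploration is an unproven explanation, and brief habituation won't reliably buy back the extra days.

Book one cohort per week, with about four daily tests without ethanol. Identify sign-trackers beforehand, and run each test for 30 minutes from the first active poke, stopping at 60 minutes if there is none. Within each housing condition, estimate reinforcement as active minus inactive pokes in paired rats, less the same difference in unpaired rats. Keep session in the analysis, correct your planned comparisons, and include one between sign-trackers and the other paired rats.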